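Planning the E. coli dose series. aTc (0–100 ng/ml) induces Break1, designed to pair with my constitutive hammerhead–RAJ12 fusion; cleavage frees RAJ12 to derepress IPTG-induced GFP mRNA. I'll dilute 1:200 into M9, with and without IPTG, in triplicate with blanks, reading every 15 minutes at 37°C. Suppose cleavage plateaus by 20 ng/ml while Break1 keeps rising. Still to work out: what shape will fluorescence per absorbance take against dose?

Break1 keeps accumulating after cleavage has levelled off, so any direct action on the GFP mRNA could keep fluorescence climbing above 20 ng/ml. That would require Break1 to pair with the repressed leader well enough to open the hairpin over the ribosome binding site. It was designed against the ribozyme fusion's sensor, whereas opening the leader requires RAJ12's specific toehold and extended pairing. Nothing here suggests that Break1 has that complementarity, and a short chance match is unlikely to displace a stable stem. GFP should therefore follow released RAJ12.

With IPTG, I expect fluorescence per absorbance to start at a baseline set by spontaneous cleavage and leaky translation, rise over the low doses, and flatten by about 20 ng/ml. Extra Break1 frees no more RAJ12 beyond that point. Without IPTG, the curve should stay low and nearly flat because there is little reporter mRNA.

I'll subtract blanks, compare at matched absorbance in exponential growth, and space doses closely below 20 ng/ml to resolve the rising part of this saturating curve.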